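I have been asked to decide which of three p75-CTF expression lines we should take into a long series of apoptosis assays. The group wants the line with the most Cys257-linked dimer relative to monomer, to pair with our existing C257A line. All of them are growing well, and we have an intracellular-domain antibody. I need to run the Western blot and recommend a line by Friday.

My recommendation depends as much on the denominator as on the dimer. If I leave out reductant, as I instinctively would for a disulfide, p75-CTF may smear and show too little monomer. Aggregation is the likely, though unproven, reason. I could end up choosing whichever line loses the most monomer during preparation.

I will therefore make one batch of SDS buffer with 1% β-mercaptoethanol. That should clear the smear and spare the transmembrane linkage, which our 5% stock could break. Since the figure comes from a single laboratory, I will first split one lysate across 0%, 1% and 5%, with blank lanes to allow for diffusion. Lost dimer means I need less, and lingering smear means I need a little more.

For the ranking, I will lyse replicate cultures cold with protease inhibitors and 10 mM iodoacetamide, then match heating and time in buffer. The 50 kDa band must disappear on full reduction and be missing from C257A. Only then will I divide it by the 25–30 kDa band and pick a line.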